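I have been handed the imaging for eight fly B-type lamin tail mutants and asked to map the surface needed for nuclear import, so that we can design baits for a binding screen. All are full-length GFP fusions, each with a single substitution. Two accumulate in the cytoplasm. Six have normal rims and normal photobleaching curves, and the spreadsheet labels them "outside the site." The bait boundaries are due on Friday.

My boundaries would depend on those six negatives, so how firm are they? Every construct still gets farnesylated. The lipid could park a defective protein at the envelope and slow its exchange, which means the curves do not independently confirm the pictures. I could end up trimming away residues that matter.

I need nine more constructs: wild type and all eight mutants, each with serine replacing the CaaX cysteine. I will run both sets in one cell line at comparable brightness, reading each mutant against its own set's wild type. At 24 and 48 hours I will classify roughly 200 cells apiece, calling them nuclear or cytoplasmic at a 75% signal threshold and otherwise mixed. Then I will repeat the bleaching by compartment.

If a mutant stays outside the nucleus only without the lipid, while its control enters, I will keep that residue in the bait. It might affect retention or assembly instead of import, so the map must say so. Masking has little evidence behind it, and all six may hold up. Until I have checked, I will label them unresolved and keep the whole tail.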